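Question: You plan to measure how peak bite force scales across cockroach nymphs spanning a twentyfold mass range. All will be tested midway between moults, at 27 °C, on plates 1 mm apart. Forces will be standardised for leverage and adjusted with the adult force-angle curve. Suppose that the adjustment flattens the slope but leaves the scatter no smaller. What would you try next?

Model answer: Soft, freshly moulted jaws are an unlikely culprit, since testing falls midway between moults. More telling is that one response shape has been imposed on every group. A model cannot report variation that it forbids, so the variation distorts its other outputs. In memory research, presetting how many spots in an image attract recalled dots can both undercount and misplace those spots.

Here the preset quantity is the optimal gape, and the exposed output is the exponent. In a leaf-cutter ant, smaller workers seem to peak at wider angles. If nymphs do too, the adult curve over-corrects the smallest and the flattening is spurious.

I would therefore test whether the optimum changes with size. I would vary plate spacing for at least eight nymphs per class, measure each class's jaw anatomy, and fit its optimum separately. After correcting with those curves, I would refit the exponent. If the suspicion is right, scatter should shrink and residuals should show no trend with angle.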